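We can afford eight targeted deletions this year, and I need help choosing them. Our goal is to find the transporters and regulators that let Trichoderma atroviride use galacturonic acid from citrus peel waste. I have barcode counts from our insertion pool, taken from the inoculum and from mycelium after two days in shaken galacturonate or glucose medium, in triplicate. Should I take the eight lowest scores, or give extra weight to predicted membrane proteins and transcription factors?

Your DNA came from mycelium grown in liquid. Replicate scores from that material can correlate at only about 0.1, so you could spend most of your deletions on chance results. Growing on agar and sampling new conidia can bring that to around 0.6. Correlate your flasks now, and base the selection on a plate screen.

1. Recover the library on rich agar supplemented with vitamins, nucleobases, and amino acids, and collect fresh conidia.
2. Set aside a starting reference. Spread the rest over replicate minimal plates with 1% galacturonate or 1% glucose at matching pH. The glucose plates keep you from deleting genes needed simply for making spores.
3. Incubate at 28 °C until new conidia mature, about 84 hours. Collect and thoroughly mix each replicate's spores, extract DNA, and sequence the barcodes.
4. Retain insertions in the central 90% of coding regions. Summing over the samples being compared, require three reads per barcode and twenty per gene.
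5. Compute log2(final relative abundance / reference relative abundance) for each barcode, and average by gene.
6. Keep genes whose fitness is below −1.5 and whose fitness divided by estimated standard error is below −3, against both the starting reference and glucose.
7. Choose your eight from these, preferring those with several concordant insertions or matching flask results. Use annotation afterward, and test each deletion on both carbon sources.

Run this at small scale first, looking for both reproducible scores and depletion of known galacturonate pathway mutants. The case for plates is thin, and the gain may partly reflect timing, reference preparation, or shared sporulation effects. Deeper sequencing or additional flasks are untested alternatives.

If the fungus will not sporulate on galacturonate, this assay cannot be used. A sparse library may also leave most genes unscored, so a missing transporter has not been ruled out.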